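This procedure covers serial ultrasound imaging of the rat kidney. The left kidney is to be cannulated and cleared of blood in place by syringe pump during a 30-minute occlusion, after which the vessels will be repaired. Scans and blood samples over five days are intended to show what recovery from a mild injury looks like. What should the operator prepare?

1. Load the pump with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, because it injures less than saline. A cold saline flush causes worse, longer injury than clamping alone, which would distort your picture of mild injury.
2. Schedule unflushed rats with identical vessel incision, repair and occlusion time, since the surgery may itself contribute.
3. Compare their urea and creatinine with those of flushed rats. Results differ between labs, and the effect is known from young male F344 rats with one kidney, so check your own preparation.
4. Interpret every flushed series against that unflushed control.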